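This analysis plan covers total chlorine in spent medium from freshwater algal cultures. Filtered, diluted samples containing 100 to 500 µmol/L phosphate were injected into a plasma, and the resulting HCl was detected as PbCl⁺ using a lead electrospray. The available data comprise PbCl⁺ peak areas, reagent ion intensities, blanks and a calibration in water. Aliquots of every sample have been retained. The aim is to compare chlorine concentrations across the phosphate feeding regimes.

For each regime, we will measure S, the response to a chlorine spike in medium divided by that in water. Blank-corrected concentrations will be divided by S.

We will not normalize to reagent ions, because their depletion by phosphorus exaggerates chlorine suppression about threefold and would make phosphate-rich cultures read high. The likely reason is that the product, PbH₂PO₄⁺, still reacts with HCl, consistent with the chloride preference seen in lead's aqueous formation constants. Because this behavior is unverified in culture media, independent spike recoveries will check the correction.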